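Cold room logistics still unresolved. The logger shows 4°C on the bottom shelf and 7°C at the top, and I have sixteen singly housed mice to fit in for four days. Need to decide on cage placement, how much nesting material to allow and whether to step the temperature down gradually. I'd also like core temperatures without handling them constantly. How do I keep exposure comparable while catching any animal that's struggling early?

I'd put all sixteen cages on one or two adjacent middle shelves, away from the door and fan, aiming for a spread within about 1°C. Three degrees is enough to change heat demand noticeably. First I'd run loggers overnight in bedded, empty cages at those positions. If I need more shelves, I'll balance groups across them and include shelf in the analysis. If that won't fit, two balanced runs of eight will do.

Each cage gets the same shallow, dry bedding and a weighed 2 to 4 g of nesting material, as the protocol allows, since a full nest substantially blunts the exposure. I'd skip huts, put food on the floor, check bottles for leaks and keep the usual light cycle. Single housing should start a week ahead.

Healthy adults from room temperature usually tolerate a direct move, which suits an acute challenge. For adaptation studies or potentially cold-sensitive mice, I'd step down through several days at about 18°C, identically for every group. Either way, I'd start in the morning with fed animals, early in the week.

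For core temperature, intraperitoneal telemetry implanted 10 to 14 days ahead is best, ideally with alarms. Implanted loggers that only download afterwards give no warning. Subcutaneous RFID chips are cheaper and fine for screening, but read below core in the cold and should sit away from the interscapular brown fat. I'd confirm low readings with a rectal probe.

I'd check hourly for the first six to eight hours, again that evening, then at least twice daily, with daily weights. Subject to the approved endpoints, below 34°C means rechecking within 30 minutes, while below 30°C, poor responsiveness or 15% weight loss means immediate removal. A warm recovery cage and the vet's number should be ready, and every removal gets recorded as an outcome. The room also needs an out-of-hours alarm and confirmed fresh air supply, because many cold rooms only recirculate.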